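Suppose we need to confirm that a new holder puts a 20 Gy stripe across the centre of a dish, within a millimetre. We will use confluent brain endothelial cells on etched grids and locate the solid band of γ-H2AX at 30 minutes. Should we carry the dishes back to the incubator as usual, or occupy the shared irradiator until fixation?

Losing orientation during staining is no concern, because the grid stays with the cells. Carrying does, however, stir the medium while cells are exchanging signals. Responses passed between neighbours can then weaken, probably because local messengers are diluted, and in these cultures bystander damage can fall millimetres from the field.

For that to mislead us, the answer must depend on the bystanders. Here it depends on the solid band, where radiation directly breaks DNA in essentially every nucleus. Bystanders are a scattered minority outside it, and losing some cannot shift its centre.

Carry the dishes back and free the irradiator. Fix at 30 minutes, stain, and read the midpoint of the band against the grid.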